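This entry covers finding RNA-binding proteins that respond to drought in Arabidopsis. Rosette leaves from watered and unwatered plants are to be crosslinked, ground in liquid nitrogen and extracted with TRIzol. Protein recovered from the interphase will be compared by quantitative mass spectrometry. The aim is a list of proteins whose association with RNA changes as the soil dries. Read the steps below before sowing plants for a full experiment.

1. Plan around mild formaldehyde, and grow spare plants for a pilot. The customary choice, 254 nm UV at 400 mJ/cm², recovers much less protein from human HEK293T cells and is no cleaner for histone H3 or actin. Whether leaves behave likewise has to be tested.

2. Pool leaves and divide them into three lots, each of the mass intended for the real experiment. A result from generous input may not hold for small samples.

3. Treat the first lot with 0.1% formaldehyde for 10 minutes at room temperature, then with 125 mM glycine for 5 minutes. These are cell-culture conditions, and vacuum infiltration is worth trying to get the solutions inside the leaf. Give the second lot the UV dose above, and leave the third uncrosslinked.

4. Grind each lot, separate in TRIzol and chloroform, and keep the interphase, where protein–RNA complexes gather.

5. Halve each interphase, digest one half with RNase, and extract all six again. Protein held there by RNA should reach the organic phase only after digestion.

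6. Blot equal shares of the final organic phases beside starting lysate. Probe for H3 and actin to reveal carryover, and for a known binder to measure yield. Choose one lacking an RNA recognition motif, because proteins with that motif can come through uncrosslinked and hide the difference.

7. Allow for follow-up material. Formaldehyde can join proteins to each other, so a hit might be merely a binder's partner. Retest important hits with UV and an uncrosslinked control, without rejecting those that this low-yield test misses.

8. Set aside annotated glycoproteins in the eventual list, since the separation itself enriches them. This also sacrifices any that do bind RNA.

9. Choose from the pilot blot. If neither treatment gives a clean, adequate signal, revise crosslinking and extraction. If only UV does, use UV. If formaldehyde gives the strongest binder band, dependent on RNase and free of H3 and actin, use it for all watered and droughted plants.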